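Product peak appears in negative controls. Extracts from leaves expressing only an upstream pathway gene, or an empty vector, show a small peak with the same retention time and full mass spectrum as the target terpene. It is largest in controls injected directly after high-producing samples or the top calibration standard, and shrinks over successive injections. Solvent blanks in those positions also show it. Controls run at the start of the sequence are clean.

This is injection carryover. The peak follows strong samples, decays and appears in solvent blanks, while the clean early controls argue against endogenous production or contamination during extraction.

1. The syringe is the likeliest source. Replace the wash solvents and vials, and use five or more washes before and after injection with each of two solvents, such as ethyl acetate then hexane. Replace the syringe if this fails.
2. The inlet is next. Change the liner and septum, and check for backflash, keeping injections to 1 µL. If it persists, clean or replace the inlet seal and split vent line.
3. The column is least likely, because material left on it usually elutes as broad or shifted peaks. Trim the front and extend the final hold if needed.

To separate these, inject the top standard, swap in a clean syringe and run a fresh blank. A clean trace implicates the syringe, while a remaining peak points to the inlet.

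Confirm the fix with the top standard followed by three blanks, aiming for a first blank below 20% of the lowest standard's response. If some carryover remains, dilute strong extracts, run controls first and put two blanks after high samples.

Existing results for high producers should stand. Reinject controls and weak samples that followed them, rather than subtracting a blank, because carryover varies with position.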